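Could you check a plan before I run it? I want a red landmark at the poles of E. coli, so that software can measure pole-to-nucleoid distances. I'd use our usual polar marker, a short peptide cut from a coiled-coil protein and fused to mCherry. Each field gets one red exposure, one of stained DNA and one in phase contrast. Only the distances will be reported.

Most people would ask about bleaching, but a single exposure makes that unimportant.

What catches my eye is a small molecule carrying a large label. Labels can block contacts or add them, which misleads whenever the fusion is taken to speak for the bare molecule. Some bacterial proteins, for instance, are delivered into host cells efficiently with a reporter on one end but not the other, possibly because it hides a signal.

Your label might be helping. mCherry appears to self-associate weakly, and may replace a lost coiled coil, making a peptide look sufficient for localization. But you claim nothing about the peptide alone. A spot at the pole marks the pole whatever holds it there, so go ahead as planned.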